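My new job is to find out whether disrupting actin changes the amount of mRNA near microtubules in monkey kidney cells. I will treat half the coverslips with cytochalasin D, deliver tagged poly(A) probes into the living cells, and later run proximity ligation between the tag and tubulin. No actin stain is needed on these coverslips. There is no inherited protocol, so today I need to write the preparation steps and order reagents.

Each punctum will arise where an antibody on the probe tag and an antibody on tubulin sit close enough for ligation and amplification. Ordinary staining only needs each target to be labelled separately, so a handsome image cannot tell me how well the pair will be detected.

Vimentin in A549 cells makes the point. There, 1% paraformaldehyde with Triton gives less ligation signal than methanol with acetone, although probe volume and filament staining are similar. Microtubule-stabilizing buffer does not rescue it. For tubulin in those cells, methanol maintains the ligation signal and gives better images. That makes it my starting choice, though I should not count on extra puncta with microtubules in a kidney line.

I will allow 15 minutes of recovery in growth medium after delivery, then use −20 °C methanol for 10 minutes and −20 °C acetone for 2. My check will be the puncta themselves, which should almost disappear with untagged probes or depolymerized microtubules. I will order both solvents, prepare drug and vehicle coverslips identically, and compare puncta per probe volume as relative values.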